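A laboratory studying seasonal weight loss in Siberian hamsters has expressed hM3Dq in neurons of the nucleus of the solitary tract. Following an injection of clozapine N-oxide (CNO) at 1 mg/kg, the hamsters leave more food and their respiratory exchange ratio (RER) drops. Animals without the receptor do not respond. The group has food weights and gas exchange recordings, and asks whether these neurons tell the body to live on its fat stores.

**Question 1. What else could produce this pattern?**

The neurons may have been driven hard enough to push the hamsters towards torpor. A cooling animal eats little and runs mainly on fat, which resembles specific control of appetite and fuel. Receptor-negative animals cannot exclude this, because the suppression would arise from the targeted neurons themselves.

**Question 2. Which experiment separates the explanations?**

The essential step is to lower the dose while following energy expenditure and body temperature.

Allow three days of acclimation to the chambers, record three baseline days, and note room temperature, since cool housing favours torpor. Give vehicle and 0.03, 0.1, 0.3 and 1 mg/kg CNO. Measure body temperature beforehand and at 2 and 24 hours. With gas volumes in ml/h, calculate:

- RER = VCO2/VO2.
- Expenditure (kcal/h) = (3.941 × VO2 + 1.106 × VCO2)/1000.
- Fat oxidation (mg/h) = 1.67 × (VO2 − VCO2).

Examine each hour, because expenditure may recover long before RER does. Use the smallest effective dose that leaves expenditure and temperature unchanged, and present stronger doses separately. The suggested range rests on one circuit in male mice, so the hamsters' threshold must be found directly.

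**Question 3. What is needed before drawing a conclusion?**

Check absolute fat oxidation, since fat can supply a larger share of a shrinking total without more being burned. Eating less also lowers RER, so withdraw food an hour before a daytime injection and ask whether RER falls below the vehicle plateau. Slower gastric emptying could still contribute. Test conditioned taste avoidance before calling the response satiety, because a warm animal can still feel sick.

If every effective dose also suppresses metabolism, report the effects together. Until the series is run, the group can report reductions at 1 mg/kg, stating that torpor-like suppression was not excluded.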